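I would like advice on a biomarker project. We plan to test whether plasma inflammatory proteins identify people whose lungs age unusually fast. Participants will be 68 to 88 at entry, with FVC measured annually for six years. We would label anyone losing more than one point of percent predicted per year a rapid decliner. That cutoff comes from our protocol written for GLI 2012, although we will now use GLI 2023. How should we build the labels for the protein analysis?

Settle the reference comparison before making labels, because it changes the slopes you are classifying. Between 65 and 95, predicted relative annual FVC decline is about a quarter to a third slower under GLI 2023. Someone who tracks the GLI 2012 curve exactly has a flat percent predicted under that equation and a falling one under GLI 2023.

Levels shift too. At average height, GLI 2023 exceeds every 2012 group beyond about 78 in women and 91 in men, and earlier in taller people. Switching then lowers percent predicted even with European ancestry.

1. Generate both predictions for each participant's sex, height and age at each visit. Use the calculated values for extreme heights without assuming a direction.

2. Test your code on a 163 cm woman. Expect GLI 2023 to overtake the 2012 European prediction near 78, and correct the code if it does not.

3. Compare predicted volumes and yearly loss as a percent of predicted FVC across your cohort. This shows how much extra apparent decline the switch introduces.

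4. Calculate 100 × measured FVC / predicted FVC at every visit. For stored percentages, multiply by old prediction / new prediction. Never mix references within someone's series.

5. Build a second series with GLI 2012 Other. It averages the four groups, needs no ancestry assignment and preserves the age trajectory your cutoff was written for. That does not make it the truer description of ageing, since GLI 2012 may overstate late-life decline.

6. Fit individual slopes and apply your cutoff in each series. Effects of the switch on classification are untested, so count how many labels change.

7. Fit the protein models to both sets of labels, adjusting for age and sex.

Prespecify GLI 2023 as primary, report Other alongside it, and prioritise proteins whose associations hold under both.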